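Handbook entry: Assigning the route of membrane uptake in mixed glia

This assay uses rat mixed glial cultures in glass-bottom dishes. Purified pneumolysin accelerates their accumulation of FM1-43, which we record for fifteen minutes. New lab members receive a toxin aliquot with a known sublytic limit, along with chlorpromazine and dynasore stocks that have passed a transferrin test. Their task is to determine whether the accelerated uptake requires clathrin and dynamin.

1. Make twofold toxin dilutions reaching far below the sublytic limit. That limit may not hold with chlorpromazine, which can increase damage and stop inhibiting at higher toxin doses. Evidence is sparse, so establish your own threshold.

2. At every dilution, run vehicle, drug, toxin and combined dishes, because separate validation misses joint injury.

3. Score the percentage of propidium iodide-positive cells in all groups over the recording period. This step matters most, since injury can make a required pathway look dispensable.

4. Retain dilutions giving measurable stimulation, below about 5% permeabilization and no drug-added damage. Otherwise lower the toxin to compare at equal cytotoxicity, or choose another inhibitor.

5. Scale traces to their first frame, then divide by the matching scaled toxin-free trace. Pair combined dishes with drug-only dishes to remove baseline drug effects. Compare curve areas within each run.

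6. Recheck drug activity and apply identical controls to dynasore and potassium depletion. Independence requires several validated failures across doses in intact cells, while inhibition supports clathrin involvement without proving it.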